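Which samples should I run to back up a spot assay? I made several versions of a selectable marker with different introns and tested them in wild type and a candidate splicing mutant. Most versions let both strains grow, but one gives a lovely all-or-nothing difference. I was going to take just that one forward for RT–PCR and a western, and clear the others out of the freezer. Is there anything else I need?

Keep the others, because your best western construct is probably among them. Cells can live on amounts of marker that barely register on a gel or blot, so your all-or-nothing version may look blank even in wild type.

Run the full set in both strains by RT–PCR and western. Pick a middling one where wild type has an easily seen spliced product and the mutant has clearly less, even though both grew. Use your favorite for the spot assay, and reuse it for bands only if its wild-type signal proves clear.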